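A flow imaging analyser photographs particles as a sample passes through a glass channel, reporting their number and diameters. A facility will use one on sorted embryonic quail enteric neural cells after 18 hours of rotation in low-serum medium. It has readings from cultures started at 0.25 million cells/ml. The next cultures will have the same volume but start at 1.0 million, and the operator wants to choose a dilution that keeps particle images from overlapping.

Begin with the cells, which scarcely multiply overnight. A volume V at density C supplies CV cells, of which a fraction f enters aggregates. With p cells per unit aggregate volume, N spheres of diameter d account for them all:

fCV = Np(π/6) × mean(d³).

Dividing the dense case by the sparse one, with equal V and p, gives:

N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³).

Choosing a fourfold dilution assumes that the last factor equals one. Yet although these aggregates limit their own growth, their diameter tends to drop once seeding exceeds about half a million cells/ml. Cubing magnifies that drop. A hypothetical 15% reduction at equal incorporation gives 4/0.85³, or about 6.5 times the particles.

The operator should therefore prepare to dilute more than fourfold, after aggregation, and lower the minimum size gate so that small aggregates register. Support for the trend comes from just one laboratory, so trial runs at both densities should set the final dilution. If diameters shrink but counts only quadruple, check for dead or free cells.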